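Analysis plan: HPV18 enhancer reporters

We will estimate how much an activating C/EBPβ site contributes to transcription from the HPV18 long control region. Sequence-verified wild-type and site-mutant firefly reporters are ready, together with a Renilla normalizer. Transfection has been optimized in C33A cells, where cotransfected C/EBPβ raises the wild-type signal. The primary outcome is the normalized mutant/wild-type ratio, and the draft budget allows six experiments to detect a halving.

These ratios arise from the site and the host's activating machinery together. We therefore expect about 1 in C33A, possibly owing to its BRM/BRG1 deficiency, against about 0.25 in HeLa. The overexpression response may be indirect and will not qualify C33A as a host.

Because laboratories disagree, we will first pilot both reporters in both lines, including a known activating-site mutant. Effect size and replication will then be set per line. The primary estimate will come from cells in which that control loses activity, since added replicates cannot recover absent activation.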